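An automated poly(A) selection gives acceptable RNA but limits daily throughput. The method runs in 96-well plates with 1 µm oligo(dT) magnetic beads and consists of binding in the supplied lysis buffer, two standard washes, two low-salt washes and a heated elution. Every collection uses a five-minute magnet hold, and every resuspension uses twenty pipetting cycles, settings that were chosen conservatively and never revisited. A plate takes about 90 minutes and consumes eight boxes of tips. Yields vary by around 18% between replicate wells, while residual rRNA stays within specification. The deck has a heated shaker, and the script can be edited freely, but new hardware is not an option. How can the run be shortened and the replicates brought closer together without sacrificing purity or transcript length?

I'd move resuspension onto the heated shaker and shorten the magnet holds. Incomplete resuspension, bead loss and uneven residual wash are the likeliest sources of scatter, so tune aspiration at the same time.

First, test holds of one, two and three minutes, putting the removed supernatants back on a magnet to reveal lost beads. Expect one to two minutes for washes, although viscous lysate may need three to five. Across five collections, that should save about 15 minutes.

Shake washes unheated for 30 to 60 seconds, starting near 1,200 rpm for 100 µL, after checking for splashing with dye. If pellets persist, add three to five pipetting cycles. Aspirate slowly, away from the pellet, and follow the last wash with a second small aspiration, without letting the beads dry. Dispensing from above with one set of tips and reusing each well's own waste tips should roughly halve consumption. Keep fresh tips for eluates.

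Elute for about two minutes once the liquid reaches 65 to 70 °C, then separate promptly to limit rebinding. If the shaker heats slowly, preheat it while pipette mixing the last wash.

Compare old and new scripts using one pooled lysate, checking yield CV, rRNA and transcript length. Scatter that follows rows or edges suggests pipetting channels or heating. Only then try dropping one standard wash, restoring it if rRNA rises.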